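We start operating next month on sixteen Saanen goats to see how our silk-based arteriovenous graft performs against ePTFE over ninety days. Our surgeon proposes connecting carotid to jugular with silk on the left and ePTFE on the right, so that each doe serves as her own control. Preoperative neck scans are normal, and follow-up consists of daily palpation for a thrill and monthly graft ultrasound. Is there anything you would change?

Switch to one graft per doe and spare her opposite jugular. Either material may constrict its outflow vein, and losing drainage on both sides can produce life-threatening brain edema in around four weeks. Allocate eight does per material at random, four on each side, and check statistical power before promising a patency comparison.

A thrill tells you little about drainage of the head, so image the graft and both jugulars every week. Two narrowed veins warrant prompt veterinary attention and tighter monitoring, even in a lively doe. Respond immediately to head pressing, head swelling, dullness, incoordination, blindness or seizures.

If two grafts are unavoidable, define neurological stopping criteria and take a small group beyond a month first. Divide your target number by one minus the expected loss, initially about a third.

At necropsy, look for neointima in the venous anastomosis and outflow before assuming clot, and inspect the brain of any early casualty. Keep those animals in the patency denominator.

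Not every group sees this complication, and the evidence is slight, so verify the risk through your own imaging.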